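An answer can survive endless repetition and still depend on a choice that no repetition varied. I've read two examples today.

In vesicle fusion assays, the fluorescent signal can be strong or weak depending on which vesicle population carries which probes, possibly in part because dyes transfer without fusion. Replicates agree regardless. Only swapping the labels exposes the dependence.

In computational chemistry, one popular method makes certain excited carbon rings look too antiaromatic, a classification based on magnetic shielding, even when its own diagnostics look healthy. Nobody has established why. A second method, tending to err oppositely, helps to flag doubtful labels.

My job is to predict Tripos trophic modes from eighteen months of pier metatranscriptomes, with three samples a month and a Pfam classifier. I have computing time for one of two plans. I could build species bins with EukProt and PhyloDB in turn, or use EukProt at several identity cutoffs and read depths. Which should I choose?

The second plan never leaves one reference, just as those replicates never leave one labelling arrangement. Genes absent from the reference probably look unexpressed at every depth, so I might confidently report a false switch or miss a real one. Unlike the chemists' methods, databases aren't known to err oppositely, so I can't assume the truth lies between them.

I'll take the first plan, because the database alone can reverse a trophic call. I'll bin separately with identical settings, starting above 90% identity, require more than 800 expressed Pfams, and take each database's monthly majority. Then I'll compare photosynthetic and digestive pathway expression within each bin. I'll report a predicted shift only if both databases show it and the pathways fit.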